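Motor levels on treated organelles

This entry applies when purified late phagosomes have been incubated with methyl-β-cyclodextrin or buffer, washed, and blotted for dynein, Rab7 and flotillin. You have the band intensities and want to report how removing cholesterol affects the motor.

1. Load equal organelle numbers and report each protein separately, because extraction strips about half the Rab7 and flotillin while dynein stays bound.
2. Avoid dividing by either marker. The ratio equals target retention divided by reference retention, so unchanged dynein reads 1/0.5 = 2.
3. Image dynein's distribution and score movement separately, because clusters can disperse and transport can fail with every motor still attached.
4. Confirm retention across a dose series in your preparation. These expectations apply to briefly treated, isolated late bead phagosomes, and findings differ between labs.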